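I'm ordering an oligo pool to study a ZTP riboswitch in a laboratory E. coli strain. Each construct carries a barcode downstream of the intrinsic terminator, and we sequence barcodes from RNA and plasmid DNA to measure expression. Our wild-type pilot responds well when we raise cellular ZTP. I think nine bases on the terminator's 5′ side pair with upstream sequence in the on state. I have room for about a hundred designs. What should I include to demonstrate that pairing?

Order two stepwise ladders of base-pair flips, and give every rung an aptamer-free twin. The twins matter most, because a high barcode count alone cannot tell you whether the terminator still works.

By a flip, I mean trading the 5′ and 3′ bases of one terminator pair. Trading all nine would seem to remove antitermination cleanly, as the stem remains paired with the same GC content and U-tract. However, termination can suffer from as few as four loop-end flips, leaving your intended off mutant on. Little is known about how widely that limit applies, and folding software cannot settle it for you.

1. List the terminator pairs whose 5′ bases also pair upstream in your model.

2. Flip the first, then the first two, and continue through all nine. Repeat from the other end. Include every rung, since the usable range may span just two or three.

3. Make the twins, including one for wild type, by removing the aptamer together with the antiterminator's upstream strand. U-tract mutants cannot replace them. Add a matched construct without a terminator and a promoterless one for background.

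4. Assay replicate cultures at low and high ZTP, with several barcodes per design. Using RNA/DNA ratios, compute readthrough as (twin − background)/(no terminator − background).

5. Retain rungs whose twins stay near the wild-type twin, considering both replicate noise and the span of the ZTP response.

6. Read each full switch against its twin. Low output in both conditions with a sound twin supports your pairing. High output with a leaky twin means you harmed the terminator and does not refute the pairing. High output with a sound twin points to an unplanned fold involving upstream sequence.

7. Rest your claim on the lowest rungs that lock off, checking that the ladders agree. If the twins leak before any rung locks off, target the upstream strand at positions the aptamer can spare.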